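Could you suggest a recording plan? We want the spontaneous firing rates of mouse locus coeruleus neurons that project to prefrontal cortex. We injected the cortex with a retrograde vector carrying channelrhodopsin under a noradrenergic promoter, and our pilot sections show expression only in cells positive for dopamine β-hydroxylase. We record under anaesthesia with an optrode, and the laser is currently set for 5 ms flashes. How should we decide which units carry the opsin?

Base that decision on firing rate during 1 s pulses. These neurons charge slowly, and retrograde labelling gives small photocurrents, so demanding tight locking to your flashes could lose a third to a half of the light-excited cells. Timing rules guard against synaptic excitation, but noradrenergic cells appear to inhibit their neighbours.

1. Search with light to catch silent cells, then record two minutes of baseline.
2. Give ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart.
3. Compare each pulse's spike count with the preceding second. Tag units with a consistent rise (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms.
4. Call unaffected or inhibited units untagged if nearby responses confirm illumination.
5. Measure latency and jitter with shorter pulses, but keep the tag even if a unit needs 100 ms or more.

Pilot these settings, then fix them. The loss estimate is thinly supported, the evidence for inhibition comes from young rat slices, and results differ between labs. Check your mice with opsin-free controls and collision tests from cortex.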